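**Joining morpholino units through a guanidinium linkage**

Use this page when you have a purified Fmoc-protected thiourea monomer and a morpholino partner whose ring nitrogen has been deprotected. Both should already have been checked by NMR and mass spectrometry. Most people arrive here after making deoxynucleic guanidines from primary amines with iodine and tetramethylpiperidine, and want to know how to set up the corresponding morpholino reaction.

1. Leave tetramethylpiperidine on the shelf. Although hindered, it competes with the morpholino NH for the carbodiimide, and its adducts become the principal impurities.
2. Mix the amine (1.1 equivalents) and iodine (1.2) in dry dichloromethane. All amounts here are starting points.
3. Add N-ethylmorpholine (10–20 equivalents), which is tertiary and forms no stable adduct. Do not skimp, because a large excess boosts yield while Fmoc stays on.
4. Add the thiourea (1.0 equivalent) last, so that the carbodiimide forms with its partner present, and stir at room temperature.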